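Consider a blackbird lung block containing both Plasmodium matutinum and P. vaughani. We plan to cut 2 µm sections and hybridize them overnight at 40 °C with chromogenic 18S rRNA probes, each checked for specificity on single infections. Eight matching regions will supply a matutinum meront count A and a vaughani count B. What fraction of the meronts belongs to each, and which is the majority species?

The natural first calculation is A/(A + B). But a meront enters that denominator only if a species probe labels it, and specificity controls do not show that all are labelled. In co-infected blackbirds, this pair can label fewer than a genus probe does.

We therefore need a separate total. Hybridize four consecutive sections together, with genus probes first and last, and average the genus counts to get G. Assume that this captures essentially every meront and that the species labels are correct. Then G = A + B + U, where U is the number unassigned.

If none of U is matutinum, its share is A/G. If all of U is, its share is (A + U)/G, or 1 − B/G. By symmetry, vaughani lies between B/G and 1 − A/G. The unassigned fraction is U/G = 1 − (A + B)/G.

Nothing here depends on whether U comes from low sensitivity, a divergent rRNA or an overlooked lineage, which remains unsettled. The algebra is secure, but its performance in tissue is not established, so it is a first remedy to try.

Sparse counts decide nothing, and a clearly negative U calls for checking cross-hybridization and genus staining. When U is near zero, use the ordinary ratio. When it consistently exceeds the scatter between genus sections, report U/G and both intervals, and declare a majority only for a lower bound clearly above half.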